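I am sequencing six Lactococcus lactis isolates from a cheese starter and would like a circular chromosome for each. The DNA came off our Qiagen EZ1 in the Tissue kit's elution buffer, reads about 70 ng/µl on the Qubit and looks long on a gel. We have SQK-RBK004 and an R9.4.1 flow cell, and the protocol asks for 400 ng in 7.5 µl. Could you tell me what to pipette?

Pipette 2 µl of each extract and 5.5 µl of nuclease-free water. Reaching 400 ng would take 5.7 µl, but more than 2 µl of EZ1 eluate reportedly inhibits rapid library preparation, possibly through sodium azide. You will have 140 ng, and about 125 ng can close a bacterial chromosome, so accept the shortfall and skip cleanup. The limit is unconfirmed, and closure also depends on your strains' repeats. To check the limit, give spare barcodes to larger volumes of one extract and to a bead-cleaned portion, then compare read yields.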